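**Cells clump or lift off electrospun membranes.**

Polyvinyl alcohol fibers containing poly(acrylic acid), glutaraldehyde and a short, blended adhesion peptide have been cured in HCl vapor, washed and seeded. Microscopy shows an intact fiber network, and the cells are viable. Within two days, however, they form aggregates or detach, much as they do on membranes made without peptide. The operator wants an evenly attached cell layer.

The likely cause is peptide loss during washing, since curing secures only the fibers. Raising the loading will not fix this.

Make a new batch and keep it dry after curing. Before it meets any water, buffer or medium, immerse it in corrosive 1 M NaOH for 12 hours at room temperature. Then wash with medium until the pH remains normal. Confirm retention using fluorescent peptide and pH-matched standards.

Do not assume this suits whole proteins, alkali-sensitive peptides or polyester fibers. For those, consider coating or covalent coupling after washing.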